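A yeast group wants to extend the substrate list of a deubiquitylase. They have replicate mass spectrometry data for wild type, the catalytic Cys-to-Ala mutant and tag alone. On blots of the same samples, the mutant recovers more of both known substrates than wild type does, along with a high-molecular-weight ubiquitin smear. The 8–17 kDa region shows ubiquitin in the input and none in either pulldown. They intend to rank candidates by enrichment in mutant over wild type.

Recovery depends on how readily a substrate binds and how long it stays. Preventing cleavage lengthens the stay, raising the mutant signal. That prediction can reverse if free ubiquitin occupies the mutant and prevents entry, leaving substrates with wild type only. Here the mutant carries conjugates and known substrates without detectable free ubiquitin, so entry is open and the trap works. The intended ranking follows. Take proteins enriched over tag, divide their intensities by bait abundance, and sort by log2(mutant/wild type), testing the highest for deubiquitylation first.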